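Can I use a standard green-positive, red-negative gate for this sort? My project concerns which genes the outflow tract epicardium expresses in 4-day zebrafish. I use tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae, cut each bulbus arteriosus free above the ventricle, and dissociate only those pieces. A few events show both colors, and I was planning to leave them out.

Yes, leave them out. That gate causes trouble when ventricular epicardium is wanted, because some of those cells are weakly mCherry-positive. Dropping them from a whole-heart sort probably tilts it toward the outflow tract, so one would image them first and retain those that are epicardial. You dissociate only the bulbus, so you have no ventricular population to lose. Set thresholds with nonfluorescent and single-color controls, collect live EGFP-positive, mCherry-negative singlets, and report the sample as outflow tract epicardium.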